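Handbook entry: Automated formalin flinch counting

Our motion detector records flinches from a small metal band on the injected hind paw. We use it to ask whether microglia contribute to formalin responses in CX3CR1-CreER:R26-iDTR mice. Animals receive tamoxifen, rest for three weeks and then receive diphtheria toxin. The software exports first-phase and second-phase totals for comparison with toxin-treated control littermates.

1. Give four tamoxifen doses (150 mg/kg intraperitoneally), wait at least three weeks, then give two toxin doses (50 µg/kg). Space each series at 48-hour intervals. The timing below assumes this regimen.
2. **Book the detector for three days after the last toxin dose.** Despite the wait, the toxin kills dorsal root ganglion (DRG) macrophages, which also promote pain. Day-1 recordings would probably confound their loss with microglial loss. By day 3 their numbers have recovered, while spinal microglia remain largely absent.
3. Inject formalin that day, so induction also follows recovery.
4. Stain the recorded animals' spinal cord and DRG for Iba1, and paw skin for F4/80. Only spinal counts should be low. Reduced second-phase flinching with a spared first phase cannot establish selectivity, because macrophage depletion can look identical.
5. Compare rotarod performance and uninflamed thresholds with controls to exclude general impairment.
6. Before your first cohort, count cells before toxin and on days 2–4, because evidence for this window is thin. Report that brain microglia are also lost and that returning macrophages may function abnormally.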